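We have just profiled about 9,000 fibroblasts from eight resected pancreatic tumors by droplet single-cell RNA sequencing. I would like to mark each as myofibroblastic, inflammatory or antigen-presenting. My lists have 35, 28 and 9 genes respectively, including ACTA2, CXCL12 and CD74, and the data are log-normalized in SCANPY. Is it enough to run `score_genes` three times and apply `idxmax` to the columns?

Keep `idxmax`, but fill the columns using Adjusted Neighborhood Scoring. Several of your markers are probably abundant enough to enter SCANPY's widest, highest expression bin, where controls can be far above or below them. The resulting offsets differ between lists, even wholly separate ones, and could make one fibroblast state absorb the other two.

Calculate each gene's mean across fibroblasts from all eight tumors at once, and sort those means. Set c = 100 and delete markers within the top c/2 genes. Watch your nine-gene list here: if few survive, add markers or lower c.

Next, for each signature, leave its genes out and take a rolling mean of width c down the sorted values. A marker's controls are the genes in whichever window comes closest to its mean. For every fibroblast, compute each marker's expression minus the average of its controls, then average those differences to fill the column.

Expect column means close to zero. Plot the columns within clusters you have identified separately, and distrust a universal winner. Retain the scores, since single labels conceal cells moving between states.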